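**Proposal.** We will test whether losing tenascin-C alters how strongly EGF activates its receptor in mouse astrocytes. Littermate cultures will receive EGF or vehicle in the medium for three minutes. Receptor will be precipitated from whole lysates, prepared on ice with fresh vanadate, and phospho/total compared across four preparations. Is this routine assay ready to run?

**Review.** Most readers would worry about dephosphorylation after lysis, but the cold and vanadate address that. My concern is that the ratio counts molecules the stimulus never touches, so it reflects both how many are reached and how well they respond. Such blended quantities can stay level while their ingredients diverge. In bacterial calorimetry, an additive can raise maximal growth rate and lower apparent nutrient affinity, leaving the observed rate barely altered.

Here the two ingredients are surface fraction and activation per surface receptor. Matrix loss can change the former without changing total receptor. A fall would make you underestimate activation, and a rise would make you overestimate it. Whether either occurs in these astrocytes needs measuring.

Please add parallel unstimulated dishes before starting. Biotinylate intact cells with a membrane-impermeable reagent, quench, lyse and isolate with streptavidin. Determine surface receptor over a stable surface control (S) and input receptor (T). Normalise both, along with vehicle-subtracted phospho/total (R), to wild type in each preparation. Present R for net phosphorylation, S, and R × T/S for phosphorylation per surface receptor.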